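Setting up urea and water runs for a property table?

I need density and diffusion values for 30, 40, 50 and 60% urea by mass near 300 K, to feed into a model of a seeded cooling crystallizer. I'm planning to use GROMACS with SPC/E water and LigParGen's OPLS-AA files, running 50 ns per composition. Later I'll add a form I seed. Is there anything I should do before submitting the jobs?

The usual routine is to download the topology, check a minimized cell and a cohesive energy, and assume you have ordinary OPLS-AA. For urea, those checks can pass even though LigParGen has effectively given you a different force field.

At 50% urea, its density can be around 10% too high, and in supersaturated mixtures diffusion can all but halt. Longer runs won't repair that. Your seed is also at risk, since form I can collapse into a dense amorphous mass at 300 K. That has just one case behind it, assessed visually, so see for yourself in step 2.

1. Get tabulated OPLS-AA and GAFF-D3, which is GAFF optimized for urea with RESP-D3 charges. Swap the full parameter set. Overbinding from LigParGen's stronger charges is the probable culprit, but the carbon Lennard-Jones values differ too, and there is one more angle term.
2. Run an experimental form I supercell for about 10 ns at 300 K and 1 atm with each set, including the downloaded one. Use anisotropic pressure coupling so that all three lengths move independently.
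3. Open the trajectories in a viewer. You want the original packing throughout, lengths settled near experiment, and matching averages for a and b. A good energy is meaningless if the lattice has gone. If nothing passes, recheck your inputs and try a different force field.
4. Simulate solutions with the models that pass. Take density from equilibrated constant-pressure runs, and calculate self-diffusion as the slope of the linear part of mean squared displacement divided by six.
5. Compare both with experiment at concentrations where data exist.

Tabulated OPLS-AA holds solution density to about 5% but overpredicts diffusion, which GAFF-D3 matches better. Either will make your seed too dense. Because your table needs transport values, go with GAFF-D3, provided its solution densities meet your tolerance.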